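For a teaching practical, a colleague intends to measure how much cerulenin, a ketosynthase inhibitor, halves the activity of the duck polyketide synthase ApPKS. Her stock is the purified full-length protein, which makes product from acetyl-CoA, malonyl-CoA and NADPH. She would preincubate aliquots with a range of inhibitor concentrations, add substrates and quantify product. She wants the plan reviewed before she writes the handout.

The plan is sound. ApPKS gives misleading blanks when its domains are separated: its detached acyl carrier protein is loaded but yields no detectable condensation product, although the *Escherichia coli* carrier yields product. Her enzyme is intact and active, so its built-in carrier is already doing the job and needs no replacement.

She should hold preincubation time and solvent constant, sample while product accumulates linearly, and express each rate relative to the uninhibited reaction. She can then report the half-inhibitory concentration with its preincubation time. Write the handout as planned.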